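A system with capacity in hand can lose much of it and still perform normally. Hearing research offers a possible example. The inner ear emits faint sounds that are used to assess its outer hair cells, yet old mice can retain nearly youthful emissions after extensive cell loss. Why is unsettled; the remaining cells may be enough. Only counting them reveals what the output conceals.

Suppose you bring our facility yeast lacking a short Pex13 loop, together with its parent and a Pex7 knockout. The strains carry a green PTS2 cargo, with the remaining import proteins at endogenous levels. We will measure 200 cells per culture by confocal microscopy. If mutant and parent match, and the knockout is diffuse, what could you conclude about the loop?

You would be inferring healthy components from a healthy output, with a control that represents only total failure. Partial failure may lie anywhere along the plateau above it. Cargo fluorescence stands in for the ear's emissions, and available Pex7 for its hair cells. Since about a tenth of normal Pex7 supports import, you could wrongly dismiss a loop that matters. Unlike lost cells, however, unavailable carrier may still be present, so measuring its total amount won't settle the question.

Report only that no defect was detected at native Pex7 levels. To go further, lower Pex7 roughly tenfold in both strains with a tetracycline riboswitch, confirm this by blotting, and check that the parent still imports. If the mutant now lags, the loop is required when carrier is limiting. Also locate Pex7 at native expression: clear lysates at 2,000g, spin at 20,000g, and compare pellet with total. Enrichment in the mutant suggests that carrier is failing to return to the cytosol.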